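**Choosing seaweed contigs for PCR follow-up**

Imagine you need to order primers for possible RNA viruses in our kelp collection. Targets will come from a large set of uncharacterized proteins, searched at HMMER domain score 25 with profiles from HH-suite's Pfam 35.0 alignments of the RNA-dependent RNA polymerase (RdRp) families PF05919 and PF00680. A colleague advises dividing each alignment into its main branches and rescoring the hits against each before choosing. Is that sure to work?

Yes, it is worth doing, and it has been used for real searches, though nobody has shown that it keeps every true RdRp or beats a higher cutoff. Without it, most hits are reverse transcriptase (RT)-like, and the target list can grow to about ten times its proper size.

1. Build a tree from each alignment, because both contain RT-like sequences as well as RdRps.
2. Find the group with named RdRps and the group with maturases and group II intron proteins. These landmarks tell you which branch is RdRp and which is RT.
3. Make a profile from each group, so that both alternatives are represented.
4. Score each hit against both and keep it only if RdRp scores higher. This step does most to protect the primer budget, since the original cutoff never asks whether RT fits better.
5. Remove proteins with strong BLAST matches to RT or RT-like cores in PalmScan, because winning the comparison only makes a protein a candidate.
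6. Order primers for the remaining contigs, since they have the best support.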